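Why would a good antimalarial fail at a higher dose? Screens count dormant parasites inside liver cells, where damaged ones remain visible until cleared. At doses that harm the host, counts often rebound, possibly because clearance requires healthy cells.

Oxidants can likewise seem poor inducers of a bacterial promoter when its output is measured as β-galactosidase activity, probably because they inactivate that enzyme or curb its synthesis. In both assays, the treatment appears to disturb a step between event and readout.

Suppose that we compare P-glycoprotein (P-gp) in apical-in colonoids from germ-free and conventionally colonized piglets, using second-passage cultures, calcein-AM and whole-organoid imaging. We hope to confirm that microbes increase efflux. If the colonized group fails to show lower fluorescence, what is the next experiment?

This readout also has an intervening step, whose speed helps set the result. Esterase cleavage of the dye corresponds to parasite clearance or reporter activity, and accelerating it would imitate a weak pump.

In mice, colonization can strongly raise carboxylesterases along with P-gp, probably brightening cultures despite more pump. In pigs this is only a suspicion, but exported dye also stays within the lumen, so brightness leaves the direction of any change open.

1. Compare initial calcein-AM hydrolysis per unit lysate protein to detect confounding, without dividing fluorescence by it.
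2. Grow monolayers on inserts, verifying polarity and barrier integrity.
3. Measure digoxin transport both ways, with and without tariquidar, and compare inhibitor-sensitive efflux.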